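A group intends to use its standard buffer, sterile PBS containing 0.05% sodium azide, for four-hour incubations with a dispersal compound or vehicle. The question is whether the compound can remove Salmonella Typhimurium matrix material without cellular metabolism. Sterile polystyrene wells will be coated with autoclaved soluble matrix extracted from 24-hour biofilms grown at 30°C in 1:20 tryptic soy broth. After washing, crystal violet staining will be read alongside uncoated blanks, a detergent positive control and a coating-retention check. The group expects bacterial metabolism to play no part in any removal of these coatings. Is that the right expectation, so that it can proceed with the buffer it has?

Azide does not suppress all forms of metabolism equally. It inhibits respiration, but Salmonella can also ferment, and cells at different depths of a biofilm differ in their physiology. If these wells held living biofilms, 0.05% azide would be weak grounds for calling any dispersal independent of metabolism. Here, though, they hold soluble extract that has been autoclaved. Salmonella forms no spores, so cells carried through the extraction will have been killed, and the expectation does not depend on azide stopping them.

Contamination is an equally poor route to metabolic removal. The wells and buffer are sterile, and four hours in PBS with azide gives a stray organism little chance to multiply enough to strip a coating. Autoclaving should also inactivate most enzymes in the extract, and any that survived would not amount to cellular metabolism. Because compound and vehicle wells share the buffer, any loosening caused by the salts or azide alone will appear in both.

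The material itself does differ from native matrix. A heated, soluble fraction adsorbed to plastic may lack much of the insoluble curli and cellulose, along with the architecture of an intact biofilm. That limits how far the result extends, particularly a negative one, but the group's expectation concerns these coatings, and the difference introduces no living cells. The practical ways of misreading the plate are already covered: the retention check shows whether the coating survives handling, the uncoated blanks measure dye bound to plastic, and the detergent shows that removal can be detected.

The expectation is sound, because the preparation leaves no viable bacteria to do the removing. The group can proceed with the buffer it has.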